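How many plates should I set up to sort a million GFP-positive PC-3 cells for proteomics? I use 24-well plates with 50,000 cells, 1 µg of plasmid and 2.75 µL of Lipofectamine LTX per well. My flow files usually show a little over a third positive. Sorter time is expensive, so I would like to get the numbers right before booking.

Revisit your DNA dose before scaling up. PC-3 reacts defensively to plasmid, and a tenth as much could make most cells positive. Try 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL of lipid and without carrier DNA. The evidence across constructs is thin, so check yours at 24 and 48 hours. Pick the lowest dose at which viable count times positive fraction plateaus. Then wells needed = 1,000,000 ÷ (viable cells per well × positive fraction × expected sort recovery). Divide by 24 and round up for plates.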